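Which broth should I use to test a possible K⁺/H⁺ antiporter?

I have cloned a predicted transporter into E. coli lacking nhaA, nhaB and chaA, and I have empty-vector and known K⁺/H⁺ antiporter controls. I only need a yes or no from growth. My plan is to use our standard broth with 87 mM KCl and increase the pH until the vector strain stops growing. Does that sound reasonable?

Keeping the KCl and raising the pH is the usual approach, but it can lose real antiporters. Added potassium lets the host grow unaided at pH 8.0, and pH 8.5 can stop positives along with the vector strain.

Leave the KCl out. Use 10 g tryptone and 5 g yeast extract per litre, which supply enough potassium, with 100 mM HEPES–Tris at pH 8.0. Read OD600 after 24 hours at 37 °C. Growth counts only if your positive control grows and the vector fails. Evidence for these conditions is limited, so retest negatives with 87 mM KCl.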